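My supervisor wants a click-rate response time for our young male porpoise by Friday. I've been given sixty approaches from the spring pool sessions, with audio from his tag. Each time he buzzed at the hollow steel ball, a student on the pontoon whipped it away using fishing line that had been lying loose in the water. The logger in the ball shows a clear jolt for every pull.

Those jolts are tempting, but they begin with the line coming taut and the ball swinging round to face it. His echoes would hardly differ yet. I could be charging him an extra 100 ms or so for a response that only takes about that long.

Instead I'll turn his tag audio into echograms and mark the bottom of each clean V, the instant the gap to the ball quits shrinking and opens again. I'll count his response from that mark. The logger still has a job, which is scoring how hard the student pulled.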